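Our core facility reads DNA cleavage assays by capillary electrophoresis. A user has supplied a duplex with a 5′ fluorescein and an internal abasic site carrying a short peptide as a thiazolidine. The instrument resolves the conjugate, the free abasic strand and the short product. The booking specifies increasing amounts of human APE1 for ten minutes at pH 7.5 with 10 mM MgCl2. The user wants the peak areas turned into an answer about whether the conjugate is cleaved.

Peak area tracks labelled molecules, so the surviving fraction f is conjugate area divided by total area. With enzyme in excess, f is approximately exp(−kt), and a simple binding model gives k = kmax[E]/(K + [E]), where K is the half-saturating enzyme concentration.

Adding enzyme can therefore only bring k up to the ceiling that the buffer permits. In the booked buffer, even micromolar APE1 leaves f near one. At 0.1 mM MgCl2 and pH 6.8, chiefly because of the lower magnesium, expect k to level off at a few hundredths per minute with about 20 nM enzyme. Ten minutes then leaves most conjugate uncut. Titrate in both buffers, sample through 40 minutes or longer, and obtain −k from the slope of ln f against time, fitting distinct phases separately. These expectations rest on one peptide and sequence, so locate your own plateau.

Free abasic DNA yields the same 5′ product peak, so that peak cannot prove conjugate incision. Require conjugate loss beyond enzyme-free and EDTA controls, then use a 3′ dye to seek a peptide-bearing fragment distinct from the plain abasic product.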